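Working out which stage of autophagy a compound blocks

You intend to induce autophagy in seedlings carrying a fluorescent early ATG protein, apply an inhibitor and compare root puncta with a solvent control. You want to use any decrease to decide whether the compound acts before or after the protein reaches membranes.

Fractionate identically treated tissue before assigning a stage. Diffuse fluorescence can conceal a sedimentable pool, as it does for tagged ATG5, ATG4a and ATG18a in starved Arabidopsis roots exposed to phenylarsine oxide.

Prepare induced and uninduced samples with and without inhibitor. Remove debris with two spins at 1,600 × g, each for 15 minutes. Treat half of each lysate with 1% Triton X-100, then centrifuge at 137,000 × g for 20 minutes. Immunoblot lysate, supernatant and pellet for your protein, PIP2;7 (membrane) and UGPase (soluble).

Check ATG8 lipidation independently about 30 minutes into starvation, running pellets on a 13% gel with 6 M urea beside an atg5 null control.

Accept a persistent pellet signal as membrane association only when it requires induction and detergent frees both it and PIP2;7. When puncta and pellet signal decrease together and total protein is unchanged, conclude that recruitment or retention is defective. When the two conflict, record both with the lipidation result and enter the stage as undetermined.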